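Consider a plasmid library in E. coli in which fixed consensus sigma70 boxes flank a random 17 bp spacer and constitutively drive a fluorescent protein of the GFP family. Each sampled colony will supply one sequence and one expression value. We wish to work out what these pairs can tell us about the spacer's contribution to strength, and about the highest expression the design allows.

The usual approach contrasts bright with dim clones and takes the brightest as the limit, but it ignores that every observation first had to become a colony.

Let a motif have frequency p in the pool, and let carriers and noncarriers be recovered with probabilities a and b. Its frequency among colonies is

f = pa / [pa + (1 − p)b].

For the extended −10 motif, chance gives p = 1/16, yet most clones carry it, bright and dim alike. This is known for mVenus on p15A, and other constructs need checking. Contrasting brightness classes misses the shared excess, and weaker translation cannot be assumed to equalize a and b.

We therefore need external references. The same pool cloned without boxes reveals synthesis and cloning bias, while a 15 bp spacer library shows recovery with suboptimal promoters. Compare colony yields using matched DNA and competent cells, then compare f at each position with both controls and chance.

Finally, a subset's maximum cannot exceed that of the whole. If yield and composition match the controls, analyze normally. If only the near-optimal library is skewed, treat it as selected and report its maximum as a lower bound.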